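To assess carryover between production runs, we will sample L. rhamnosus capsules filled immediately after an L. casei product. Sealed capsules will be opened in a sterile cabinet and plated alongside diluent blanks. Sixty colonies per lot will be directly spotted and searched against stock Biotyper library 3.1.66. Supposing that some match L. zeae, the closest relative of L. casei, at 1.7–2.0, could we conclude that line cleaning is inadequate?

Readers will think first of contamination in our own laboratory, which the cabinet and blanks adequately address.

My concern is that the intruder is being sought among a large population that resembles it. If a method sometimes mislabels the majority, it produces apparent intruders even in pure material. Here the majority is the capsule's own ingredient, so a clean line could fail lot after lot.

On this library, directly spotted probiotic colonies with that name and score are most likely L. rhamnosus. Its thirteen reference spectra don't prevent this, possibly because the protein profiles are similar and commercial strains are missing. The rate is poorly established, but could be around a quarter.

Please specify that such colonies will first be tested with L. rhamnosus primers that exclude L. zeae and L. casei, using those species and L. paracasei as negative controls and the production strain as the positive. Independently confirmed positives should count as the intended species. Only negatives with amplifiable DNA should proceed to L. casei and L. paracasei assays as possible carryover.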